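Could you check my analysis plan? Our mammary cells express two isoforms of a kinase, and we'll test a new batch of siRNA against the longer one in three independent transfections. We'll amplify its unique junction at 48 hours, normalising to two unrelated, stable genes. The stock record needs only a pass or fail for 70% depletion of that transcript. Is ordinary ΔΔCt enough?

You are suppressing one of two related products, and in such cases the other often moves as well. An isoform-specific siRNA can raise or lower its target's sibling, usually by less than the target changes, which is why interpreting a phenotype requires measuring both.

To mislead you, though, the sibling has to enter either the measurement or the claim. Your amplicon excludes it, your reference genes are unrelated, and your record concerns only how much long transcript remains. The short one may well shift without altering that answer.

So calculate 2^(−ΔΔCt) against the non-targeting control for each transfection, report the mean and spread, and pass the batch at 0.30 or below.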